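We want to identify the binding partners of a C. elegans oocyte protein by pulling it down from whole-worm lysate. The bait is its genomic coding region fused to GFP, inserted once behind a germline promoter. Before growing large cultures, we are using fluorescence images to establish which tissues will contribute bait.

Most people would read the answer off the promoter. Yet transcription responds to the entire construct, and native introns may add intestinal expression, possibly through GATA-factor sites. Gut brightness therefore equals autofluorescence plus any bait present. Untagged worms supply only the first term, so gut bait signal equals transgenic intensity minus mean untagged intensity, with age and imaging matched. A remainder that exceeds control variation, is specific to the GFP channel and recurs in independent insertions is probably real. In that case, your pull-down could include intestinal partners.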